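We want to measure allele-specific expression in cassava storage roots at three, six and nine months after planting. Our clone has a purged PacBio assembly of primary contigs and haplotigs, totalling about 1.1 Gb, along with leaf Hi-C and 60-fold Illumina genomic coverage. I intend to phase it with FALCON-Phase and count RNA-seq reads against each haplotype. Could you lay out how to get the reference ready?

Your priority is to confirm that both alleles survive phasing. The default placement script, coords2hp.py, truncates primary contigs and haplotigs where their alignments stop. This can remove tens of megabases and take heterozygous sequence along. If an allele disappears, its RNA reads may map to the other copy and imitate expression bias. The loss rests on a single cassava assembly, so your clone may behave differently.

1. Build a k-mer database from the Illumina genomic reads. Run Merqury on the input primary contigs and haplotigs, and record their combined length, completeness and spectrum.

2. Run FALCON-Phase with default placement and mincing, and choose unzip-style output. Pseudohaplotypes count shared sequence twice, which would spoil the length comparison.

3. Repeat the measurements, listing unplaced haplotigs separately so that you do not mistake them for trimming. Look especially at k-mers found in the reads but absent from the assembly. Growth of their peak at half the homozygous depth means that heterozygous sequence has gone.

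4. If little is missing, or only redundant sequence, keep this run. If unique k-mers disappear with the trimmed ends, edit coords2hp.py so that each placement includes the full haplotig, and rerun.

5. Confirm that those k-mers return. The edit can reduce the loss to a few megabases and leave completeness close to the input value. Homozygous duplication can rise modestly with either script.

6. Check that haplotigs align to their expected primary contigs and that genomic reads support the allelic differences. For genes in rescued ends, use spanning long reads, because recovery does not settle position or phase.

Once the reference passes, count allelic expression for genes with two supported copies, and state that the results cover only regions represented by haplotigs.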